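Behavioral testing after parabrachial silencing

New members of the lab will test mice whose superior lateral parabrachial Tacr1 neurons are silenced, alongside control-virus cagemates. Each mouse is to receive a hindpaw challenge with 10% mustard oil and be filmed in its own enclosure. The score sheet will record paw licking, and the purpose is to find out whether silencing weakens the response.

1. Confirm the stimulus. With a clip, activating and silencing these cells both reduce licking bouts, so shaking and later licking must also be scored. This protocol uses mustard oil, where licking rises with activation and falls with silencing, so the usual sheet is sufficient.

2. Keep oil volume and observation time identical, because both affect the totals.

3. Score licking from coded files, so that expectations cannot influence the count.

4. Compare the groups, and record less licking in silenced mice as a weaker response.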